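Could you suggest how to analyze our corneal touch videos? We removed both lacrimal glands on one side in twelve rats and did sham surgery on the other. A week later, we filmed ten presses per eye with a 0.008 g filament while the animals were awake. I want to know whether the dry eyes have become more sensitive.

Mark when the tip touches and leaves the cornea. Your sensitivity score is the percentage of valid presses with a blink beginning between those frames. Separately score presses with a blink only immediately after release, and report both percentages and their sum.

One week after excision, eyes can blink less than sham during pressure yet often blink on release, so counting every blink can make a reduced response look like hypersensitivity. Evidence for this reversal is limited, so check whether your pressure and summed scores point in opposite directions relative to sham.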